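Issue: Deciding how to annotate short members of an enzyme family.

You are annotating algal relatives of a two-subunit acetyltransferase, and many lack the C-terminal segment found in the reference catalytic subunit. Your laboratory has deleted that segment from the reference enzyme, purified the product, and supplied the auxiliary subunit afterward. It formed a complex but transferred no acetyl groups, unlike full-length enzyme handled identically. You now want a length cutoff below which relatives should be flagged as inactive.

Results like these arise either because the segment is needed for the reaction or because the shortened protein cannot recover from being made without its partner. In the second case, the partner seems to serve as a chaperone. Binding and the full-length control can look normal either way, so a cutoff drawn now could mislabel many working enzymes.

First produce the deletion and the auxiliary subunit in the same cells, and do likewise for full length. Purify through an N-terminal tag on the enzyme, keep the unaggregated gel filtration peak, and measure both subunits against gel standards. Compare these complexes with mixed samples at equal enzyme levels and saturating partner, normalizing initial rates to full length within each route. Use partner alone and a co-expressed dead mutant as blanks.

If activity returns, drop the cutoff, because catalysis does not need the segment. If a soluble, unaggregated complex stays inactive, a tentative flag is reasonable. Such rescue is not widely documented, and one enzyme cannot speak for a family, so also test some short relatives co-expressed with their own partners.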